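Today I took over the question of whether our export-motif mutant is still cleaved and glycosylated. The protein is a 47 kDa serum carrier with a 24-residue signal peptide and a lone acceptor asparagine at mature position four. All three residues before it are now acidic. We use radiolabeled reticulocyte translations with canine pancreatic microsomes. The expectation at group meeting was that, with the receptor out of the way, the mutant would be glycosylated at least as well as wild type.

I should prepare for the opposite result. Receptor binding during translation need not keep wild type from being glycosylated, whereas this acidic patch could leave a properly cleaved chain with an empty sequon. That would put the mutant 2–3 kDa lower. The evidence is slim and varies by lab and mutant, so our own controls must decide.

I will order the acceptor-to-glutamine change alone, with the acidic patch, and with a cleavage block. Our signal peptide contributes around 2.6 kDa, so leftover precursor could look glycosylated. I will therefore split the reactions for proteinase K treatment and read the surviving bands, running the gel until the 26 kDa marker is gone.

Comigration of the mutant, glutamine single and double mutant beneath wild type will mean cleavage without glycosylation. A mutant above the double has its sugar. Any gap between single and double sends me to the uncleaved lane to distinguish charge from failed cleavage. Endo H should lower wild type and leave an unglycosylated mutant unchanged.

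If we lose the glycan, later motif comparisons belong in the glutamine background, after I verify that the single mutant binds and is secreted.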